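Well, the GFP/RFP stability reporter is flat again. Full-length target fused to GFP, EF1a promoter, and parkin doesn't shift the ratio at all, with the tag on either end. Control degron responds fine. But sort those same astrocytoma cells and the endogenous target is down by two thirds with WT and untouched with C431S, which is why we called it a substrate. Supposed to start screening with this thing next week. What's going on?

Parkin is most likely repressing the target's transcription, which your EF1a reporter wouldn't register. C431S can disable repression as well as ligase activity, so it doesn't establish a substrate. Hold the screen and run RT-qPCR on sorted empty vector, WT and C431S cells, including intronic primers.

1. If pre-mRNA and mRNA both fall, it's transcriptional, so use a promoter reporter.
2. If only mature mRNA falls, suspect RNA decay and add the native UTRs.
3. If neither falls, run a cycloheximide chase on the endogenous protein. Faster decay suggests your fusion is saturating parkin or mislocalised, so try a weaker promoter at single copy and check localisation. Unchanged decay points to translation.

To separate the functions, try an N-terminal nuclear export signal on WT parkin, confirming nuclear depletion, ligase activity and matched expression. If mRNA and protein both recover, that supports repression, though export also prevents nuclear degradation. If only mRNA recovers, degradation probably contributes.

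The safest fallback is an endogenous GFP or HiBiT knock-in. For next week, antibody staining and flow could work if it separates WT from C431S cleanly.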